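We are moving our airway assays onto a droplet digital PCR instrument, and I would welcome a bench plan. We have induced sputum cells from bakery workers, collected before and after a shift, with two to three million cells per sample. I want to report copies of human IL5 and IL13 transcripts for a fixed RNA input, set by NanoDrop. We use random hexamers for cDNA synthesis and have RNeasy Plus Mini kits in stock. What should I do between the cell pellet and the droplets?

Vortex the cells with small ceramic beads in lysis buffer before they reach the gDNA eliminator column. Sputum carries bacteria that probably survive the buffer alone, and the column can capture only DNA that has been released. Leftover DNA reads as RNA on the NanoDrop, so you would load too little and underestimate copies per nanogram. Digital counting cannot correct that, and repeated DNase treatment would degrade your transcripts.

1. Divide each sample into aliquots of about one million cells. Larger loads need their own validation.
2. Add 350–600 µL of Buffer RLT Plus, allowing for some to remain among the beads.
3. Add mixed 0.5 and 1.0 mm ceramic beads and vortex for a full 5 minutes. Do not substitute large glass beads or a shredder column.
4. Centrifuge at 12,000 × g for 1 minute.
5. Put the supernatant through the eliminator, then add ethanol to the flow-through and bind, wash and elute as the kit directs, without DNase. Keep this pairing, because beads may not suffice with other extraction chemistries.
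6. Confirm clearance on a few samples split between bead and no-bead extractions, since the evidence is thin and comes from stable COPD. Test your polymerase without template, as some enzymes contain bacterial DNA. Then run universal bacterial PCR on RNA that has not been reverse transcribed. You want no band after bead treatment.
7. Assess degradation by qPCR of roughly 75 and 400 bp regions of one human housekeeping transcript. With similar efficiencies, a larger Ct(long) − Ct(short) means more damage. Integrity numbers are unreliable because bacterial RNA remains.
8. Quantify, reverse transcribe, and generate droplets. Measure human reference transcripts too, and normalise to them when comparing the two time points, because the remaining bacterial RNA also contributes to absorbance.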